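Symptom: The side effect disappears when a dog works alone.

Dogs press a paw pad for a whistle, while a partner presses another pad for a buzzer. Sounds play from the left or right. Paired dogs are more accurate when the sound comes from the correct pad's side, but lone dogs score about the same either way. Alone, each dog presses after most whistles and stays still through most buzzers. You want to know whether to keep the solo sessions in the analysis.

Equal scores arise either when location has little influence or when an animal trained only to choose presses every time, earning 50% on both kinds of balanced trial. These dogs stay still for the buzzer, which excludes the second cause.

Keep the sessions without retraining. Fit a binomial mixed model of accuracy with compatibility, condition and their interaction, plus a random effect for dog. Results elsewhere are mixed, so check your solo effect's confidence interval. A social interpretation still requires a matched nonsocial control.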